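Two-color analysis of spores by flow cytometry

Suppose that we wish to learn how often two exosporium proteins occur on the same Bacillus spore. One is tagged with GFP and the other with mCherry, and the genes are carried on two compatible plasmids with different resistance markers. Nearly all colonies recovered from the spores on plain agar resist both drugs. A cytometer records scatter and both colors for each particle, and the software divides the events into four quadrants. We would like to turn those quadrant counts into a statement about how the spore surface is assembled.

The quadrants describe the expression system as well as the spore. Two plasmids yield a mixture of doubly labeled, singly labeled and dark spores, so a green-only event need not mean that the second protein is naturally absent. Double resistance offers little reassurance. It establishes that the markers are present, whereas a signal depends on each fusion being expressed by the mother cell, maturing, assembling and remaining bound. Even retention above 99% is compatible with many dark spores, and collecting more events only measures the distorted proportions more precisely.

The remedy lies in strain construction. Place both fusions in tandem, in single copy, at a neutral chromosomal locus such as the amylase gene. Put a terminator between them, and retain each native promoter and ribosome binding site. An integrated fusion is typically less bright, but can be expected to label more than about nine spores in ten.

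Next, acquire events by triggering and gating on scatter, excluding debris and aggregates. A fluorescence trigger would drop dark spores from the denominator. Use untagged spores to set the boundaries and single-color strains to correct spillover. For each quadrant, calculate p = events in that quadrant / n, where n is the number of gated spores. The standard error is sqrt(p(1 − p)/n). This becomes tiny in cytometry, so variation among independent preparations is usually the better guide to uncertainty.

Finally, check the instrument against a microscope, because weak signals may overlap background. Choose a few hundred spores in brightfield and score both colors. If the plasmid strain is also analyzed, measure retention in the same batch, and compare it with the integrant before giving any quadrant a biological meaning.

The reason plasmids leave spores dark remains uncertain, and the evidence comes from one species. The labeled fraction must therefore be measured for each new pair of fusions.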